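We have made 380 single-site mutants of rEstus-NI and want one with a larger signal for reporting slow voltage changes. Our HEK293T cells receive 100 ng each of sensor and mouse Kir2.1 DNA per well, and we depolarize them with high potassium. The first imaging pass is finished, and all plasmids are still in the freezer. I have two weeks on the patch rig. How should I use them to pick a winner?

Spend that time preparing a rescreen, and keep all 380 plasmids. At your DNA ratio, expect Kir2.1 to remove about half the parent's response and displace its midpoint positively. This happens under clamp and needs no ion flow. Mutants differ in susceptibility, so your best sensor could be among the apparent failures.

1. Substitute chicken Kir2.2, which interferes much less. Its suitability for your assay needs checking, so adjust the dose against resting potential.
2. Record the parent and several mutants, with and without Kir2.2, from −120 to +80 mV. Normalize to fluorescence at −120 mV.
3. Fit each cell to F(V) = Fmax − A/(1 + exp(−(V − Vh)/k)), with amplitude A, midpoint Vh and slope factor k. Distrust nearly flat curves.
4. Using ΔF = F(−120) − F(+80), find loss = 1 − ΔF(with channel)/ΔF(alone).
5. If losses and midpoint shifts are minor and rankings agree, rescreen the whole library.

Should Kir2.1 be essential, rebuild on rEstus-NI carrying A79W, which should leave a loss of roughly 15%, and recheck the resulting variants.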